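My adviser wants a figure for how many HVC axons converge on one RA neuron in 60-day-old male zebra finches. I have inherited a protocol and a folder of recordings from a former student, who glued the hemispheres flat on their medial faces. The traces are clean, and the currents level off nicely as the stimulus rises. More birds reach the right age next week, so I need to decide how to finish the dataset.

That plateau only tells me the electrode ran out of connected fibers. Could the blade have removed others? HVC and RA are about equally lateral, but that says little about the route between them. A straight axon running 26° off a 300 µm slice is gone within about 600 µm, and I stimulate a millimeter away.

So I need an oblique cut. I'll make a 26° block and seat the medial face on it, dorsal edge pointing down the incline. I can't treat that number as established, so my first birds will each give one flat and one tilted hemisphere, recorded identically. If tilting raises the maximal current and leaves single-fiber size alone, I am saving axons. If it doesn't, I'll check my orientation and try slightly steeper and shallower blocks.

With the plane settled, I'll record at −70 mV with fast inhibition blocked, average the successes where 25–75% of trials fail, and require maxima to hold steady at triple intensity. Each maximum over the mean single-fiber current for this age gives a minimum count, provided currents add linearly. I won't pool different planes.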